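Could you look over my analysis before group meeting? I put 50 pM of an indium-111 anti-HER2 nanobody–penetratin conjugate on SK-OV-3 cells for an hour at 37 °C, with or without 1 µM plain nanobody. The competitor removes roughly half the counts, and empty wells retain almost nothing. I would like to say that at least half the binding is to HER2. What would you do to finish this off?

First, run HER2-negative cells both with and without your 1 µM competitor. Plain nanobody can lower a penetratin conjugate's binding even on cells lacking the receptor, so "at least half" is unsafe. Empty wells cannot reveal this, because it happens on cells.

Use an SK-OV-3 knockout if possible, alongside the parent line, with equal cell amounts and your existing incubation conditions. Include labeled unmodified nanobody, which should barely bind the knockout and block almost fully on the parent. Separate surface from internalized activity with a cold acid wash.

Convert counts to percent of added activity. Subtract the knockout's competitor-induced drop from the parent's drop, then divide by the parent's total binding to get the specific fraction. Propagate the errors from all four conditions.

Similar blocked values support the estimate. If the parent retains more, competition may be incomplete or the backgrounds different, so titrate on both and report an approximation.

The effect is thinly documented and the adjustment unvalidated, so let your knockout tell you whether it applies. For group meeting, say "about half is blockable."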